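How much of a defect belongs to the thing you meant to remove? Consider a polymerase, an enzyme that copies DNA. Cutting out a flexible loop at the customary boundaries cripples it, but the cut includes a hinge residue that grips DNA. Spare that residue, and the rest of the loop can go with little effect in the same assay.

Or consider a protein tail recognised by the adaptor 14-3-3. Deleting its last residue weakens binding, but also reduces the phosphorylation on which binding depends, so cell assays exaggerate the lost affinity. In each case, a hidden second injury inflates the first.

**Worked case**

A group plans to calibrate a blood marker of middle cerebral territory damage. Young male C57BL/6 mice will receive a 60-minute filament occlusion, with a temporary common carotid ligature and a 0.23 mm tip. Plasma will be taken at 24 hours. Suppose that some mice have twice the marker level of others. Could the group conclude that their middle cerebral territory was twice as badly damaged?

The ligature, like the deletions, removes something with more than one dependant, and the blood sample, like the cell assay, pools the consequences. Roughly half of these mice have no basilar supply to the posterior cerebral artery. Even temporary carotid closure can therefore infarct their hippocampus and thalamus, about doubling lesion volume. Marker released there would be credited to the middle cerebral territory, exaggerating its damage.

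The conclusion must wait for posterior sections, particularly since this complication is not found consistently across laboratories. For the calibration, keep the common carotid open and insert the filament through the external carotid stump. Choose a coating of about 1.5 mm, because a long one can obstruct the posterior artery by itself. Tie the pterygopalatine artery to restrain collateral flow, and release it on withdrawing the filament. Look for a Doppler fall of over 80%, and confirm in each brain that the hippocampus and thalamus are spared.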